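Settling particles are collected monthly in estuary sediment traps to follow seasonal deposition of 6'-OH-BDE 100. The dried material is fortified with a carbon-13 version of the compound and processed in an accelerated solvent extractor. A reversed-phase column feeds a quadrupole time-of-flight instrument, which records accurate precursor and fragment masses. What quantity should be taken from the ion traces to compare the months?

Use the ratio of two-peak totals, native over labeled, finding both peaks in every run's labeled trace and confirming their native matches.

The reason is a mass balance. Each form splits between surviving parent, P, and an unidentified OH-pentaBDE, Q, eluting just ahead. Extraction favors Q, so P alone dwindles and may become undetectable. With a shared response factor k, area(P) + area(Q) = k × amount recovered. Dividing native by labeled totals cancels k and shared losses, however much converted. Treat calibrants identically.

A shared k is only an assumption, so test accuracy on spiked trap material.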